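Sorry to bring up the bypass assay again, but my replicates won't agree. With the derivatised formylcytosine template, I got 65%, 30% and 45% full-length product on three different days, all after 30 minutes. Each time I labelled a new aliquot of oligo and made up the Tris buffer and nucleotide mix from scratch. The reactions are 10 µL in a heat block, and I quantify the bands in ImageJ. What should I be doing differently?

Stop remaking everything, since that changes three things each day. I'd suspect labelling first, because leftover unlabelled template looks like bypass.

1. Label and purify one large batch, confirm completion by LC-MS, and requantify it before annealing.
2. Freeze single-use aliquots of buffer and dNTPs. Always adjust Tris at the same temperature, as it shifts about 0.03 pH units per degree. If you're copying the malononitrile adduct with Thermo Sequenase near pH 7.0, keep the dATP:dGTP ratio fixed, since either base can go in and A causes pausing.
3. Use a master mix and a thermocycler with a heated lid to limit evaporation.
4. Quantify unsaturated scans as full-length signal over total lane signal, with consistent background subtraction.

Then run triplicates with an unlabelled control, alongside any leftovers of your three old preparations. If those still disagree side by side, it's the template preparation. If they agree, blame the buffer, nucleotide mix or handling.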